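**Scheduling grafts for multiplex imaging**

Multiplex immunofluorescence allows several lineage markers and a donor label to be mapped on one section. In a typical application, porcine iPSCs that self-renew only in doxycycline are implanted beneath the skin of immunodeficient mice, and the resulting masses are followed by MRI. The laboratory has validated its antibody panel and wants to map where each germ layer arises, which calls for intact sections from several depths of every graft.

Grow the specimen before removing its support. Early withdrawal followed by weeks of maturation risks a falsely negative map, since a graft that still needs its transgenes can lose most of its volume within a week. Maintain doxycycline, welfare permitting, until MRI shows a diameter near 10 mm, allowing roughly seven weeks. Then stop dosing, check size daily and excise on day seven. Excise earlier if the diameter shrinks by half or to 5 mm. This schedule is provisional, so test any longer withdrawal in additional animals first.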